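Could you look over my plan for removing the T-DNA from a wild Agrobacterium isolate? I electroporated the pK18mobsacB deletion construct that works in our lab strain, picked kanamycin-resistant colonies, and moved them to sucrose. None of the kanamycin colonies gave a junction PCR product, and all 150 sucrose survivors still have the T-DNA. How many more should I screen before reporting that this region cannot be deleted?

That report would mistake a donor that never integrated for an undeletable region. More screening or sucrose cannot supply the missing crossover. Give recombination more generations with a replicating, borderless pVS1 donor. Put FRT-flanked spectinomycin resistance and sfGFP between the arms, with sacB and eforRed on the backbone. Grow transformants overnight in antibiotic-free liquid, then plate on M9 with spectinomycin and 10% sucrose. Pick green colonies lacking red, confirm with primers outside both arms, and excise the cassette with Flp. Yields are uncertain, so try several independent cultures.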